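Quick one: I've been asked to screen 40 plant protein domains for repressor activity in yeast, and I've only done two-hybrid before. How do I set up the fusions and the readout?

Fuse each domain to LexA, much like a two-hybrid bait, and measure how far it dims a GFP reporter that is normally on. Standard two-hybrid reporters start off, so you need a different strain. TetR also works as the DNA-binding domain, but avoid Zif268: with a strong repression domain attached it can stall growth, probably because its nine-base site also occurs near host genes.

1. Integrate a reporter with two to four LexA operators just upstream of the UAS of a moderately active promoter, such as full-length CYC1. Operators near the TATA box let LexA repress by obstruction alone. Make an operator-free version too.
2. Clone the domains by Golden Gate or gap repair into a CEN vector carrying an ADH1 promoter, full-length LexA, a nuclear localisation signal, an epitope tag and a short flexible linker. Put the domain at the C terminus, and codon optimise if you're synthesising them.
3. Include empty vector, LexA alone, LexA fused to an inert protein, and LexA-Tup1 or LexA-Cyc8 as a positive control. Test these first, aiming for at least fivefold repression, and use a GFP-free strain for background.
4. Grow three transformants per construct overnight in selective medium in deep-well plates at 30 °C. Dilute to an OD600 of about 0.05 and grow for six to eight hours, with controls on every plate.
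5. Read 10,000 cells per well by flow cytometry and compare background-subtracted medians with LexA alone. Twofold repression in all three transformants is a reasonable starting cutoff. Record ODs too, since sick cells give misleading signals.
6. Retest hits on the operator-free reporter to exclude general effects, and check negatives by western blot.

A plate reader measuring GFP per OD is fine for strong effects, and liquid lacZ assays work if you already run them. For growth selection in larger libraries, use a URA3 reporter with 5-FOA.

A negative in yeast doesn't rule out repression in plants. EAR motifs, for example, need TOPLESS, which yeast lacks, so consider a parallel screen coexpressing its N-terminal region. Confirm your best candidates with a luciferase assay in protoplasts or Nicotiana benthamiana.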